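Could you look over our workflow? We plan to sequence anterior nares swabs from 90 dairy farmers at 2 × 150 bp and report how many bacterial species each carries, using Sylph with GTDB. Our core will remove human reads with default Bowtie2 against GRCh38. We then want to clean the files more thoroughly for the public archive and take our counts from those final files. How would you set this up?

Keep the core's files, because your final cleanup will change the number you want to report.

For the archive, run Bowtie2 `--very-sensitive-local` against T2T-CHM13 with mates unpaired, and discard both mates whenever either aligns. On nasal data cleaned like yours, expect this to cut Sylph's species count per sample by about two-thirds. The usual reassurances miss this: the filter loses almost no viral reads in simulations, and Bray-Curtis dissimilarity between the versions stays small.

Before analysing diversity, refilter 5 to 10 farmers' samples and profile both versions with identical Sylph settings. If richness falls, first try mapping the discarded reads to T2T-CHM13 and to the genomes of a few vanished species. Whether such species are real residents or false calls from human reads is unsettled, so neither count is automatically correct. Prefer the core's version for diversity only if those reads fit the bacteria better than human and spread across their genomes.

Then use one version for all 90 farmers, and give its filter settings and reference beside every count.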